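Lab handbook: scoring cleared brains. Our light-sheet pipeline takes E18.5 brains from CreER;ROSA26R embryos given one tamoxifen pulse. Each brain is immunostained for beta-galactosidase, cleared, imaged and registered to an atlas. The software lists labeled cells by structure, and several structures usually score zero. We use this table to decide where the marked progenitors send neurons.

Most people first strike the zeros off as receiving nothing. Do this instead.

1. Verify efficient recombination and compare tamoxifen days, because unrecombined progenitors leave unlabeled descendants. This comes first since suitable drivers let ROSA26R label most adult forebrain neurons.
2. Where absence matters, image a matched Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross, which reports neurons but not progenitors. Extra label suggests ROSA26R missed neurons, as it apparently does, inexplicably, in Fgf8-CreER and Fgf17-CreER lineages. That evidence is qualitative and labs disagree, so test yours.
3. Record zeros as "not detected," because imaging cannot reveal descendants lacking reporter.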